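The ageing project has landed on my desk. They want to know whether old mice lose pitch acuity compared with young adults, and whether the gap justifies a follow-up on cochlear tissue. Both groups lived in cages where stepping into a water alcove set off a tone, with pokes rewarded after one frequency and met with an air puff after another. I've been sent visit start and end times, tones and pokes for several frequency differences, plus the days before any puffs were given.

A trial here is created by a mouse walking in, whether it is thirsty or just running about. Flying visits rarely include a poke, so they pass for withholding, raise false alarms and drag d′ down. If the young mice dart about more, their thresholds will be inflated more, which could hide an age deficit. I don't know that they do, so I need to look before comparing groups.

I'll draw duration histograms from the pre-puff days for each age, separating poked from unpoked visits. Provided a distinct brief peak shows up, I'll settle on a cutoff enclosing it, with almost no pokes underneath, and apply it regardless of tone or response. Longer visits without pokes stay in. Then I'll find where each mouse's d′ crosses 1.

Leaving fast can also mean that the mouse recognised the punished tone. I'll therefore compare excluded fractions by tone and age, make sure hits don't collapse, and try nearby cutoffs. The team will see the age gap with and without exclusion before committing to the tissue work.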